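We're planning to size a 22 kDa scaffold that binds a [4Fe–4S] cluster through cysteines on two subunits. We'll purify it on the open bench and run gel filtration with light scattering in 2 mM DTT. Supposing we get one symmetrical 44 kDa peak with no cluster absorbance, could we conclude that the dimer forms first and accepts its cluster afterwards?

Your argument rests on seeing an effect before supplying its possible cause. That fails if the system has an equivalent of its own, because the baseline then looks treated. Antigen-presenting cells, for example, can activate a self-reactive T cell receptor without being fed its target, probably because they make that protein themselves.

Your equivalent would be a metal acquired during expression or purification. Zinc is colorless, and its bridges survive DTT. This kind of scaffold can be wholly dimeric as purified yet monomeric once stripped, probably for that reason, so you could have the order backwards.

Leave the apo state unassigned for now. Chelate overnight at room temperature with 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and rerun at the same concentration. Mutate the bridging cysteines to alanine and confirm folding. Finally, remove chelator and add cluster anaerobically. If stripped and mutant proteins are 22 kDa, and only wild type returns to a colored dimer, conclude that cluster binding drives dimerization.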